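A selection rule modelled on typical successes loses the atypical ones.

Pharmacologists locate binding sites with a light-activated copy of a drug, accepting those where excess drug blocks labelling. With weak, greasy drugs, a real site can fail this test, possibly because the copy binds more tightly or both molecules fit.

Brain-imaging software treats dim voxels as lying outside the brain. Electrical recording equipment, probably its cables, can darken real cortex, which is then dropped and appears inactive. In both fields, the entry test demands something that a true case need not have.

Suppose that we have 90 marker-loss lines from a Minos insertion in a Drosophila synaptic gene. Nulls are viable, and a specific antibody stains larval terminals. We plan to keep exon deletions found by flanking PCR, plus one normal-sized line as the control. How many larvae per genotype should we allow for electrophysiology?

Sample size presupposes correct groups, and these are assigned by a sign that only typical mutants need show. The shortened band corresponds to blocked labelling or a bright voxel, so mutants without it will be undercounted. Worse, one could become the control, shrinking the measured effect however many larvae are recorded.

A Minos line can lack detectable protein despite complete excision and intact exons, possibly through a small, distant regulatory lesion. The evidence is one allele, so the frequency is unknown. Unlike a brightness threshold, the PCR cannot usefully be adjusted to see changes outside its product.

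Validate the antibody on a null, then stain all 90 lines as homozygotes alongside positive and null controls. Cross those with reproducibly reduced signal to a deficiency, keep those that fail to complement, and sequence the whole locus, including introns, against the parental chromosome. Choose a control with normal protein and phenotype, and only then calculate numbers from pilot recordings.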